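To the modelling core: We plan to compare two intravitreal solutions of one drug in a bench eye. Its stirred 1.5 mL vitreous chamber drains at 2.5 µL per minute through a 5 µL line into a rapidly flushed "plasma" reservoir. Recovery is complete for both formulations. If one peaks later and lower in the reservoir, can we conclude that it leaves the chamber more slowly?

Reply: Permanent loss to the plastic is the obvious concern, but complete recovery excludes it.

You are inferring departure from arrival, which misleads when an intervening stage is comparably slow. Such a stage probably explains why some drugs peak in rabbit plasma at 10–24 hours rather than 2, although reports conflict and each drug needs checking in animals.

Your only intervening stage is the line, which turns over in 2 minutes, against 600 for the chamber. With transit that much faster, direct transfer suffices. So yes, provided the drug does not stick reversibly to the line or reservoir, fit the ordinary direct model and read the result as retention in the chamber, since freely dissolved drug would wash out at the same rate from both solutions.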